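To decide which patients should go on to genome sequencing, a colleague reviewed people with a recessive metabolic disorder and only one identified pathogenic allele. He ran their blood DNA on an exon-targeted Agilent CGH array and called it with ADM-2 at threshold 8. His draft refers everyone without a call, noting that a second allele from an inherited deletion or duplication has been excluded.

Calling strictly looks safe, but ADM-2 favours length, so threshold 8 can miss half the real variants, especially short ones, while passing long, shallow artifacts. His referrals may therefore include deletion carriers. He should reanalyse at 6, allowing two-probe intervals with absolute mean log2 ratios above 0.3. He should then require a third of the probes (two in three-probe calls) to reach +0.5 or −0.8, inspect the gene in every patient, and confirm candidates by qPCR. These cutoffs are provisional and need checking against small known variants. Even then, negatives should read "not detected".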